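Roughened bare plastic can pull many bacteria out of water, probably because they stick to it. With a fluorinated, light-activated disinfectant coating, the same plastic removes few in darkness. Anyone who subtracts the bare surface as a blank therefore gives the coating too little credit for killing.

Immunologists have a similar difficulty with the control DNA strand for the receptor blocker IRS661. Although described as inactive, it can stimulate cells, and at higher doses it can inhibit their responses, making the blocker look weaker. In both fields, a blank that acts like the treatment takes away from the measured effect.

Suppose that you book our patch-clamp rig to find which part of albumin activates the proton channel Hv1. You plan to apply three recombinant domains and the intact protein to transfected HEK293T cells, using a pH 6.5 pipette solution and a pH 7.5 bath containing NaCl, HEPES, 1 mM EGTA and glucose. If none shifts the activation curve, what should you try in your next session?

We suggest examining your blank before remaking any protein. Like the bare plastic and the control strand, the EGTA bath has an effect that your comparison silently subtracts. In HEK293T cells, 1 mM EGTA or EDTA shifts activation by about −40 mV. Intact albumin adds nothing to EGTA's shift, probably because gating is already saturated, so an active domain could easily be discarded.

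Switch to 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, with no chelator or added divalent ions. Expect roughly −45 mV from 500 µM intact albumin. Then compare plain bath, domain, EGTA and both at matched pH.

Changing the blank won't establish binding, because a domain might simply capture inhibitory zinc. Retest active domains on H140A, which has roughly 30-fold lower zinc affinity, and check association by FRET alongside an unrelated protein of similar mass.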